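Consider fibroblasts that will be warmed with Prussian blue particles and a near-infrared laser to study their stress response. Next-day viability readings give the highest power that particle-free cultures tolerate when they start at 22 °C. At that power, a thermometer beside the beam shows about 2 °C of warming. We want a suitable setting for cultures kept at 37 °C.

Suppose that, for a fixed exposure, cells reach T = T₀ + kP, where T₀ is starting temperature, P is power and k is local warming per watt. Damage at temperature D limits power to (D − T₀)/k. Starting warmer therefore divides the limit by (D − 22)/(D − 37), roughly three to five for D between 41 and 45 °C.

The thermometer may underestimate k, making the calculated thermal dose falsely reassuring. Expect the old power to harm cells. Because this model is unconfirmed, titrate particle-free cultures at 37 °C from a tenth of that power, and stay below the first viability decline.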